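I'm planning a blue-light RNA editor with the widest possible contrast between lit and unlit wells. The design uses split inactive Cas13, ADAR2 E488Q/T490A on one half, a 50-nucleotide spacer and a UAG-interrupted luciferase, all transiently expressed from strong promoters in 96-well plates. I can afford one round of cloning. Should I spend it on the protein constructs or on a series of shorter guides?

Your switch controls where an abundant enzyme goes while leaving it able to work. Taking away the intended route to a target often leaves a less efficient one, which matters when copies are numerous. A high-copy T7 plasmid can make useful amounts of protein in bacteria without T7 polymerase, possibly because the host's polymerase steps in.

In your dark wells, the unrecruited deaminase has such a route, presumably through the reporter's own folded regions. Shorter guides would leave that floor standing and might cost you lit signal.

Spend the round on the protein. Overexpressed hyperactive ADAR2 restores these reporters without a guide, and adding one raises background only slightly. E488Q/T490A increases both induced editing and leak, so don't count on T490A to quieten it. Compare it with wild type and E488Q at matched expression, each in light, in darkness and without guide. Keep the best light-to-dark ratio that still gives enough editing, and vary spacers afterwards.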